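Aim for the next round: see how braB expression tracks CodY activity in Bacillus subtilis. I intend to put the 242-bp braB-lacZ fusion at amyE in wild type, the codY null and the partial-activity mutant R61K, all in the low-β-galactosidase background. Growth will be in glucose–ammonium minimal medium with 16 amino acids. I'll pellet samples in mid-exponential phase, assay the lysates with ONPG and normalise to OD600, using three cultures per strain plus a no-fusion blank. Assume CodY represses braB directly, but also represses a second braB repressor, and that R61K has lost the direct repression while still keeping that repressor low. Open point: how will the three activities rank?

The ONPG assay was developed in E. coli, and it relies on substrate reaching the enzyme, on little competing activity, and on OD600 being a comparable measure of biomass. B. subtilis has a thick wall and its own β-galactosidase, but you are assaying lysates, using the low-background strain and including a no-fusion blank. Provided you use a normal Bacillus lysis, such as lysozyme with detergent, those requirements are met. CodY mutations could alter cell shape or chaining a little, but the bias in lysis or OD would have to be large and strain-specific to overturn a severalfold difference. That is unlikely in mid-exponential cultures in the same medium.

The reporter also has to see the regulation you are assuming. A short fragment at amyE could omit a distant operator, but 242 bp is a reasonable span for repressors acting near the promoter, and nothing here suggests that a site is missing. Your glucose and amino acid medium should keep wild-type CodY highly active, and steady exponential growth lets the stable enzyme reflect promoter output.

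We can therefore follow the circuit. In wild type, CodY keeps the second repressor low but represses braB itself. In the null, direct repression disappears, but the second repressor rises and takes over. In R61K, direct repression is lost while the second repressor stays low, so the promoter escapes both.

Expect R61K to give the highest activity, with wild type and the codY null both lower. Your assumptions don't fix the order of those two, which depends on the relative strengths of the repressors, and they will be close if the strengths are similar. Expression should thus peak at intermediate CodY activity, and a null that resembles wild type would be entirely consistent with CodY regulating braB. The design can go ahead as planned.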